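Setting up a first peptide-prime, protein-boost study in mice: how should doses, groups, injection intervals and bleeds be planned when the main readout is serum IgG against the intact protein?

I would prime on day 0 with 50 µg of peptide subcutaneously in 100 µL of adjuvant emulsion, then give 10 µg of intact protein on days 21 and 35. IFA is common, but adding 10 to 20 µg of CpG makes priming more reliable, since peptide in IFA alone can tolerize. The peptide needs a CD4 epitope for your strain. If it is only a B cell epitope, couple it to KLH and check that it is exposed on the folded protein.

Use four groups: test peptide, unrelated peptide, adjuvant alone and buffer alone, all receiving identical protein boosts. Even an unrelated peptide can lower the later response, though how often is unclear, so claim enhancement only if the test group beats both it and adjuvant alone. The buffer group shows the adjuvant's own effect. Eight to ten mice per group, aged 6 to 10 weeks, is a reasonable start, with treatments mixed within cages. A few protein-primed mice provide a positive control and reference serum.

Bleed before priming and on days 20, 28, 34 and 45, taking about 50 µL within your approved limits. Day 20 shows whether peptide alone induced protein-binding IgG. Choose day 28 or 34 as the primary endpoint, because controls often catch up later. Test the final bleed against both peptides too, since whole-protein titers can miss responses to either.

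If possible, first pilot 1, 10 and 50 µg of protein and choose a dose giving modest titers, adding alum if none does. Compare log titers by ANOVA with Tukey intervals, with groups randomized across plates and reference serum on each.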